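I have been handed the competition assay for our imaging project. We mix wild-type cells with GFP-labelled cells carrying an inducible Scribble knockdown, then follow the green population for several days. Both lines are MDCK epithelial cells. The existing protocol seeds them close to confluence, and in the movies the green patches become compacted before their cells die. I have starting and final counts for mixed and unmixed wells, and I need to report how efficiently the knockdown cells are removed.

Does the heavy seeding need changing? It would worry me if these were differentiating mouse embryonic stem cells with faulty mitochondria. Those losers die most readily in sparse cultures, because killing needs extracellular proline to repress the stress response that sustains them. Packed wells protect them, probably by running out of proline. Labs disagree on that trend, so anyone using that system should check it with a density series.

But mine are MDCK cells lacking Scribble. They lose through mechanical competition, in which crowding promotes death, and the compacted patches fit that. Thinning the cultures would relieve the very pressure I am studying. I will keep the protocol and analyse the counts I have.

For each well, I will divide the final green count by the starting green count. Elimination is then 1 − (expansion in mixed wells / expansion in knockdown-only wells), using wells matched for total seeding density and induction time. I will confirm that the unmixed controls stayed healthy and report the mean and spread across independent experiments.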